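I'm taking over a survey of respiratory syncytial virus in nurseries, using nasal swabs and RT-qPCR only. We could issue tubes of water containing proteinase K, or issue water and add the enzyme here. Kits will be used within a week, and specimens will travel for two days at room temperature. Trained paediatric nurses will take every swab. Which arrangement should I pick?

Getting a decent swab from a toddler is the usual anxiety, but trained nurses take care of that.

The options really differ in whether the material is stabilised before its wait or afterwards. Whatever decays in between can't be recovered by treatment at the end. Protein-coated beads for antibody tests pose a similar timing problem: their signals wander over weeks in the fridge, probably as the proteins deteriorate, so they're frozen on the day they're made.

For me, the perishable part is viral RNA, sitting among nasal RNases. I suspect that late addition would lose weak positives and understate prevalence.

I favour issuing the enzyme in the tubes. A week in plain water is within its shelf life, and I could heat specimens without first opening them. SARS-CoV-2 RNA lasts three days this way, probably because the protease degrades RNases, but I can't assume that for another virus.

I'll prepare 1 mL per tube at 0.4 mg/mL, then spike fresh and week-old tubes with intact virus, with and without nasal fluid, including a level near the detection limit. I'll extract after zero, one and three days beside a commercial stabiliser reference, and issue the kits if Cq stays level and comparable.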